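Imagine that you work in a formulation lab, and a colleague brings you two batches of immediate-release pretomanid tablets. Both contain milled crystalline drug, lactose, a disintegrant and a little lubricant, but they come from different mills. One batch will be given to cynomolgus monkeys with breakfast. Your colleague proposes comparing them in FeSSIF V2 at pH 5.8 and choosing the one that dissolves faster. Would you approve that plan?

You should approve it, and the ingredient list tells you why.

Remember when a single fed medium can mislead us. Make pretomanid amorphous and disperse it in the enteric polymer HPMCAS-HF, and its release becomes sensitive to small changes in acidity. It supersaturates at pH 5.8, yet gets no further than about crystalline solubility at 5.0–5.5. Since a fed monkey's intestine reportedly lies between 5 and 6, that product needs testing across the range.

Now look at what your colleague has brought. The drug is crystalline, and there is no enteric polymer. Crystalline pretomanid releases the same way from pH 5 to pH 6, so the standard medium represents that whole interval.

Run the comparison in the normal way, then. Put equal amounts of drug into FeSSIF V2 at pH 5.8, hold it at 37 °C and turn the paddles at 75 rpm. Measure dissolved drug over time, and compare how quickly the two batches approach their plateaus. Tell your colleague to go ahead and choose the faster batch.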